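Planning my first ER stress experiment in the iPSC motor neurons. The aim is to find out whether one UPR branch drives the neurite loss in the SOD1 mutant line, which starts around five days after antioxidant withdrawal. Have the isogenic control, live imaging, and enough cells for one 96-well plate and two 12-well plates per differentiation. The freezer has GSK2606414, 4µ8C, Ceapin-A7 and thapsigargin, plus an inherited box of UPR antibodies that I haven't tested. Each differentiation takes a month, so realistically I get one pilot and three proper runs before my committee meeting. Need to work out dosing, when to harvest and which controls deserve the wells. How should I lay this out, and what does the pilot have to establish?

Use the 96-well plate for neurite imaging and the 12-well plates for pathway readouts. The pilot must establish a measurable mutant phenotype, when each branch activates, and inhibitor doses that work without harming neurons.

For pilot imaging, use the inner 60 wells. Per genotype, run three doses of each inhibitor in duplicate under withdrawal, plus six vehicle wells each with and without antioxidants. I'd start here:

- Try GSK2606414 at 30, 100 and 300 nM, reading PERK output by CHOP mRNA or ATF4 protein.
- Try 4µ8C at 3, 10 and 30 µM, reading XBP1 splicing.
- Try Ceapin-A7 at 1, 3 and 10 µM, reading HSPA5 mRNA.

Dose from withdrawal, match DMSO at 0.1% or less, replenish with feeds, and image daily through day seven. Track survival alongside neurite length, normalizing each well to its baseline.

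Use one 12-well plate for both genotypes on days zero, two and four, in duplicate, since a driver should precede neurite loss. On the other, run vehicle, thapsigargin (about 300 nM for six hours), and thapsigargin with each inhibitor at its lower two doses. Use the remaining four wells for untreated and thapsigargin lysates to test antibodies. Rely on qPCR elsewhere, as it covers all three branches from little material.

For the three proper runs, fix the lowest effective, tolerated doses. Give each genotype five conditions with six wells each: antioxidants retained, withdrawal with vehicle, and withdrawal with each inhibitor. Repeat these in duplicate in the 12-well plates at your best harvest time, leaving four wells for thapsigargin. Read all three branches under each inhibitor, and save one well of each pair as lysate with phosphatase inhibitors. Randomize positions and count each differentiation as one replicate.

If the pilot shows no neurite phenotype, fix that before testing rescue. If GSK2606414 rescues, confirm with a different PERK inhibitor such as AMG PERK 44, because GSK2606414 also inhibits RIPK1. Order that now so it can join your last two runs. GSK2606414 can also partly lower IRE1α phosphorylation after two to three days in Zika-infected A549 cells. That may not apply to neurons, but before crediting a rescue to PERK alone, blot the saved lysates for PERK and phosphorylated and total IRE1α.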